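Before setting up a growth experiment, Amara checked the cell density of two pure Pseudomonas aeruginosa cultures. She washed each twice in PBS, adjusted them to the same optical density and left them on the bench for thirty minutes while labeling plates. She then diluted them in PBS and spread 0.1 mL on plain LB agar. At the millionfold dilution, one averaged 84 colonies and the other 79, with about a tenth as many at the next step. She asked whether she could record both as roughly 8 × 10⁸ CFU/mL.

Yes, she can. A wait in PBS is a concern for this species when the cells go onto LB agar containing triclosan. That pairing can stop viable cells from forming colonies, to a degree that differs between strains and seems to depend on how densely they are plated. Amara used plain LB agar, so the triclosan half of the pairing is missing. Half an hour in PBS alone is not expected to lower her counts appreciably.

The ordinary calculation therefore applies: CFU/mL equals colonies × dilution factor ÷ plated mL. The first suspension contains 84 × 10⁶ ÷ 0.1, or 8.4 × 10⁸ CFU/mL, and the second contains 7.9 × 10⁸ CFU/mL. A gap of five colonies is well within normal counting variation. Her counts also drop about tenfold at the next dilution, as they should.

Because the cultures are pure, she has no background organisms to suppress and no need for selective agar. She should record the densities without adjustment, keep her present buffer and plates, and start the growth experiment.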